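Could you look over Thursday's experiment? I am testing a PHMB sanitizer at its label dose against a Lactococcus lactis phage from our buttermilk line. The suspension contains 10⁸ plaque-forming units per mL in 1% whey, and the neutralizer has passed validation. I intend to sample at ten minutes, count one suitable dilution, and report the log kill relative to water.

A cluster of live phages produces just one plaque. PHMB can create such clusters, inflating apparent kill despite your validated neutralizer.

Sample at 0, 2, 10, 20 and 30 minutes in three trials, plating successive tenfold dilutions. Counts should drop tenfold per dilution, and titers should never rebound beyond the water control's scatter. If either check keeps failing, report “not quantifiable, aggregation suspected” without averaging. Otherwise, report log₁₀(control ÷ treated) as a reduction in plaque-forming units.

The evidence for clustering is limited, so use electron microscopy to see whether your particles are clustered or broken.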